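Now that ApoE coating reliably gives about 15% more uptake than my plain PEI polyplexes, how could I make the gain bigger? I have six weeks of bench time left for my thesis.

Your best chances are to reduce the nonspecific uptake and get more ApoE to stick. Cationic PEI holds ApoE poorly and already enters cells efficiently by binding surface proteoglycans, so ApoE's small contribution probably sits on a large background. Lowering that may reduce total uptake while making the relative gain much clearer.

I'd try these in order:

- Lower the N/P ratio. Compare your current ratio with about 3, 5 and 7, since free PEI may also soak up ApoE. Check that the cargo stays bound on a gel, and watch size, because nearly neutral complexes aggregate.
- Titrate the coating. Try one third, one and three times your present ApoE amount, added directly to preformed complexes for 30 minutes. Avoid a polysorbate 80 precoat, which binds more ApoE but can abolish polyplex uptake even when size and charge look normal.
- Try a more hydrophobic polymer, if you can get one now. Hydrophobic groups help retain ApoE and can give a larger gain. Lipid-modified PEI is a reasonable candidate, but the benefit depends on the polymer, so compare it coated and uncoated.
- Increase receptor availability. Growing cells for 24 hours in lipoprotein-deficient serum raises LDL receptor expression, and dosing without normal serum removes competing lipoproteins.
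- Measure earlier and at a lower dose. Try 30 to 60 minutes and a quarter of your usual dose, since receptor uptake saturates while nonspecific uptake keeps climbing. Wash with heparin so that surface binding doesn't dilute the difference.

Spend the first two weeks on a small grid of N/P ratio against ApoE amount, using lipoprotein-starved cells and a one-hour exposure. Give each ratio its own uncoated control and include your present conditions as a benchmark. Run the hydrophobic polymer alongside if you have it.

If nothing improves, use week three to try ApoE preassociated with DMPC vesicles, since lipid-free ApoE binds the LDL receptor poorly. PEGylated PEI is another way to cut background, but I'd only try it if it's already on the shelf.

Then fix the conditions and run three independent repeats in weeks four and five, leaving week six spare. Include an albumin coating, competition with excess LDL or RAP, and a functional readout, since extra uptake doesn't always improve delivery. Even if the gain stays at 15%, showing that it disappears with receptor blockade would make a sound thesis result.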